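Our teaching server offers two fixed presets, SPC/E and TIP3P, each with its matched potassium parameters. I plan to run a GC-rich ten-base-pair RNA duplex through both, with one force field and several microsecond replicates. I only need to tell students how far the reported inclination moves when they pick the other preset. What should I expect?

Sampling would be the first worry, but your long replicates will let you measure the noise.

Each preset does bundle two changes, and that misleads anyone who assigns the outcome to just one. The potassium paired with SPC/E binds more to the major groove and phosphates, and is probably the main source of its higher inclination. A claim about water itself would need ion swaps and binding counts.

Your students, however, always select the whole bundle, so any ion contribution belongs in the number you want. Expect SPC/E to be higher by roughly a degree, though the size can vary with sequence and force field. Run the presets as they stand, omit two pairs at each end, and quote the difference between presets with its spread.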